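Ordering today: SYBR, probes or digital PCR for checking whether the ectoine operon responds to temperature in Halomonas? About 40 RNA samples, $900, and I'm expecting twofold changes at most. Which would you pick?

I'd pick SYBR. It can resolve a twofold change, and your limit will be variation between cultures and normalisation, which neither alternative fixes.

Order primers for ectA, ectB, ectC and three candidate references, such as rpoD, gyrB and recA, with products of 80 to 150 bp. Co-transcribed genes don't always move together, so analyse each ect gene separately and call it an operon response only if they agree. Six genes across 40 samples in duplicate is 480 reactions, so buy enough mix for about 700 at 10 µL to cover curves and controls. Roughly, allow $350 for mix, $90 for primers, $300 for DNase and reverse transcription, and $75 for plates, though check your local prices.

For an effect this small, these details matter most:

- Use five or six independent cultures per temperature if your design allows. That usually makes twofold comfortable and 1.5-fold plausible.
- Check the references across temperatures and normalise to the geometric mean of at least two stable ones. A half-cycle drift could hide half your effect on the log scale, so order a spare candidate today.
- Reverse transcribe equal amounts, say 500 ng, in one batch with random hexamers, and include no-RT controls.
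- Start with 300 nM primers and 60 °C annealing, and look for 90 to 110% efficiency and one melt peak.
- Fit all 40 samples for each gene on one plate, so plate differences can't mimic a response.

Probes are worth it if you can't get specific products or will run this assay routinely, but three or four could take most of your budget. Digital PCR is better for scarce transcripts or changes around 1.2 to 1.3-fold, and I'd reserve it for confirming a few samples at a core.

If you haven't harvested yet, keep salinity identical and sample at matched growth phase, since salt could swamp the temperature response. Include an early and a late time point if you can, as genes may respond at different times. Use defined medium too, because betaine from yeast extract suppresses ectoine synthesis. Freeze a spare pellet from each culture for ectoine measurement, as the pool can change without much change in mRNA.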